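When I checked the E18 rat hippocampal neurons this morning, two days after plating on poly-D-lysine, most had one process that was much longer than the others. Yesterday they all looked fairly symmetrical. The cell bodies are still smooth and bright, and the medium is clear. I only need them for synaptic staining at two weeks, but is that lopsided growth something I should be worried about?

No, that's exactly what they should be doing. The long process is the developing axon. Hippocampal neurons first put out several similar neurites, then one takes off, usually between one and two days after plating. The others become dendrites, growing more noticeably from about day four. Smooth, bright cell bodies are another good sign.

Carry on with your usual feeding. In Neurobasal with B27 and GlutaMAX, replacing a third to half of the medium once or twice a week works well. Use warm medium, never leave the cells uncovered, and put sterile water in any spare wells, because evaporation adds up over two weeks.

By day 14 you should have plenty of synaptic puncta. If you have a spare coverslip, keep it until days 18 to 21, when spines and PSD-95 staining are usually clearer.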